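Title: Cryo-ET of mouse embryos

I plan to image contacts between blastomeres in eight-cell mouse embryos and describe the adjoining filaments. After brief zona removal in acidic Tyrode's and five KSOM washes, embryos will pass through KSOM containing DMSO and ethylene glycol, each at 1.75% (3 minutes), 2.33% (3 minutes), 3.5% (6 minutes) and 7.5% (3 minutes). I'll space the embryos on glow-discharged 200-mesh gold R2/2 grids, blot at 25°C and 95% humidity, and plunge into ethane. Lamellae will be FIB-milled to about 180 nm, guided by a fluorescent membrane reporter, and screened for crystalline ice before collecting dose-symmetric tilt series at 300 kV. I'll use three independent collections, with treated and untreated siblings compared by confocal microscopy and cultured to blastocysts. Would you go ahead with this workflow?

The first thing to touch these embryos is acidic Tyrode's, so I wonder what it does beyond dissolving the zona. Acid can disturb surface proteins and loosen the calcium-dependent adhesion between blastomeres. However, exposure is brief, and five washes in KSOM restore normal pH with calcium present. Lasting decompaction should also be evident in the sibling comparison.

The cryoprotectants deserve more thought. Besides suppressing ice, DMSO and ethylene glycol draw water from cells and can alter actin and microtubule assembly, which bears directly on the filaments you want to describe. Both enter cells, though, and four steps over fifteen minutes should limit shrinkage. The final 7.5% of each matches a usual equilibration mixture for embryo vitrification. Blastocyst formation alone would not exclude a temporary rearrangement, but the confocal comparison addresses visible changes at the contacts. Subtler effects remain possible, yet reducing the cryoprotectant would invite much worse damage from ice.

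Next I consider the grid and blotting. Gold is well tolerated, whereas a glow-discharged film can grip a zona-free embryo, and blotting can flatten it. That distortion should be greatest at the outer surfaces, and you can mill internal contacts away from the support. High humidity limits evaporation, and a short spell at 25°C is unlikely to dismantle the cortex.

An embryo roughly 70 micrometres across is far too thick for ordinary plunge freezing, but the cryoprotectants are there to address that, and screening should expose failures before you collect tilt series. The likely cost is therefore yield. Milling damages roughly a few tens of nanometres at each face, leaving a useful interior at 180 nm, while the membrane reporter only has to locate contacts that the tomograms will confirm.

I would go ahead as planned. I am fairly confident that the workflow supports a description of these contacts and their filaments, and the main remaining risk is obtaining few well-vitrified lamellae that contain a contact.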